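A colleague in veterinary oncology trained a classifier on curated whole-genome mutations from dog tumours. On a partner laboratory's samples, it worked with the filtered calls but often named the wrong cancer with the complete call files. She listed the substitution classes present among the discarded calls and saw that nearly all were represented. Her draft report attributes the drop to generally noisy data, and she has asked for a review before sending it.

Listing the kinds of error is customary, but it does not measure their harm. Scattered mistakes tend to leave a tumour recognisable, while one recurring, context-specific artefact can account for most of a collapse.

She should rank the 96 trinucleotide classes by their excess in discarded calls over passing and training calls, matched by cancer type, and check the leaders for repeats. She should then subtract each leader's discarded calls separately and see what fraction of the accuracy gap closes. The evidence comes from human tumours, so she should confirm any culprit in held-out dogs. Routine predictions still need full filtering.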